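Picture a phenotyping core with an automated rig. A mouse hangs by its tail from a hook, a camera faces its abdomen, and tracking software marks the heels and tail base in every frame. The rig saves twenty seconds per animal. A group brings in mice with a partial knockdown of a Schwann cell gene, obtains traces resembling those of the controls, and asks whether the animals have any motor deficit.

The standard move is to average those frames and declare the groups alike, but the camera may have stopped minutes before there was anything to see. However precise your tracking is, mildly affected mice can look just like controls for the first couple of minutes. Only afterward do their legs creep together, while most normal mice are still spread at six.

So change the recording length. Once you have ethical clearance, capture 360 seconds without a break, and stay nearby to stop for distress. Have the software calculate the angle from one heel through the tail base to the other heel, discarding climbing and twisting by rules you set without seeing group labels. For each mouse, average seconds 60–120 and, separately, seconds 240–300. Compare the groups chiefly on that second number. Please do not average the entire recording, because the normal beginning dilutes the difference.

These landmarks are unvalidated, and the windows rest on a single model, so inspect your own time course. And before you attribute closure to the nerves, get conduction measurements and rotarod data.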